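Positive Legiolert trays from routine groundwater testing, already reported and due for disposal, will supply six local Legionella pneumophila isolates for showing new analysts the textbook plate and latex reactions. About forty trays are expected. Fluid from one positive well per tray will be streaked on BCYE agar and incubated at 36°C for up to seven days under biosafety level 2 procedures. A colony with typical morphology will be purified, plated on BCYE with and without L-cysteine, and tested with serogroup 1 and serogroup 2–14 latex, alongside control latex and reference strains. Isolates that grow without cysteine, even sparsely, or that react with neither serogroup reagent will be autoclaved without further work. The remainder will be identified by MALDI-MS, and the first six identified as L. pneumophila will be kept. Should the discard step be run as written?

Sparse growth on a plate without cysteine does not always mean that an organism can do without it. A heavy inoculum can carry over enough nutrient for a true Legionella to grow faintly. Likewise, a negative latex test shows only that the reagents found too little of the antigens they recognize, which can happen with L. pneumophila outside serogroups 1 to 14. The rule could therefore send some real L. pneumophila to the autoclave.

What would that loss cost? The water results have already been reported, and nobody is estimating prevalence or judging Legiolert's specificity from these isolates. The aim is to show new analysts the textbook reactions. An isolate with ambiguous cysteine dependence or no agglutination would be unsuitable for that lesson even if further work confirmed its species, so identifying it would not change what is kept.

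Keeping the wrong organism would matter more. Other bacteria can turn a Legiolert well positive, and some clump latex nonspecifically. Here, though, each candidate is purified, must require cysteine, is checked against control latex and is finally identified by MALDI-MS, which relies on a different property altogether. An impostor is very unlikely to pass all of those. A faulty batch of agar or latex could cause wholesale rejection, but the reference strains would reveal it.

That leaves the supply. Six isolates from about forty trays requires a success rate of only 15%. Some wells will yield nothing, and some plates will be overgrown on nonselective BCYE, but these trays are already positive in a test designed for L. pneumophila, and the latex covers its commonly encountered serogroups. I expect comfortably more than six to qualify, although I cannot guarantee it. A shortfall would only mean waiting for more trays, and several isolates of the same strain would still show the reactions properly.

The discarded isolates have no bearing on the purpose of this collection, and investigating them would add labour and handling of a pathogen. I would run the discard step as written.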